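Belly down, legs clasped around the beam, a poorly coordinated mouse can crawl across about as quickly as a healthy one walks. If you record only the crossing time, you will miss its impairment, because a stopwatch can't tell walking from crawling.

Biochemists meet this too. A fragment of the protein Alix holds its viral partner, Gag, at two sites. A mutation can break one contact while the other keeps the pair together in a binding test, so the damage goes unseen. In both cases we ask only whether something happened, and a second way of doing it conceals the loss of the first.

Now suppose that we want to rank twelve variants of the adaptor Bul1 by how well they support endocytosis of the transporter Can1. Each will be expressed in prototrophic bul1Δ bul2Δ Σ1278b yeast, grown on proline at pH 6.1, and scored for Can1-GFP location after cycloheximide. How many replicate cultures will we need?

That depends on the gap between normal Bul1 and none, and we are again scoring only arrival, which any substitute route can deliver. Internal fluorescence is our crossing time, and Bul1 is our walking. It so happens that on proline, cycloheximide sends Can1 inside without Bul1/2, even if the adaptor Art1 is also missing. Dead variants would look active however many cultures we grew.

We can watch a mouse crawl, or delete Gag's second site, but this mechanism is unknown, so we must change the conditions. Grow the cells with 10 mM ammonium sulfate as sole nitrogen source, where the response requires Bul1/2. Leave out arginine, lysine and histidine, which may bring in Art1. Pilot normal Bul1 against empty vector with 50 µg/mL cycloheximide for three hours, and choose the number of replicates from that gap and the scatter between cultures.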